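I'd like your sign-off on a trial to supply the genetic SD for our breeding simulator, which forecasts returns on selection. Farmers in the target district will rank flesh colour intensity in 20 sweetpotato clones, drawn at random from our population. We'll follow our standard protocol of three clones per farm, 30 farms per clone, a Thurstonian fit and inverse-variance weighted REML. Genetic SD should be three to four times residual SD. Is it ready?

Handpicked clones would misrepresent the population, but your random draw takes care of that.

My hesitation is over how easy the judging will be. Rankings need some disagreement to put a size on differences. Near-unanimous verdicts leave the size uncertain, so precision weighting mutes the most distinctive entries and shrinks the apparent variation.

Your palest and deepest-coloured clones will get very large variances and almost no say in the REML fit. The simulator would inherit too small an SD and forecast too little gain.

Please revise the replication before starting. Your standard 30 farms generally work below a ratio of two, but at yours they invite underestimation, and you may need upwards of 100 per clone. Run mock rankings through both stages at 30, 100 and 150 farms per clone, using true ratios from three to five. Adopt the smallest design with acceptable bias and few failed fits, going higher if none qualifies.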